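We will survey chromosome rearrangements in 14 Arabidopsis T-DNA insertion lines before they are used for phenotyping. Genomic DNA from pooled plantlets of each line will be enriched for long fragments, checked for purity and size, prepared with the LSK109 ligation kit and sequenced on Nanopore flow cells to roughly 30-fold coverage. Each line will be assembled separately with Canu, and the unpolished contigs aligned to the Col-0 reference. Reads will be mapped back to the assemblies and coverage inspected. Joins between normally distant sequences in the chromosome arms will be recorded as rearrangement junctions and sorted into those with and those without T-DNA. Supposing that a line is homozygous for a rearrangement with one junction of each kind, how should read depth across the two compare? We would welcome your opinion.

Let's draw the rearranged chromosomes and count copies. In a homozygous line, every genome in the pool carries both junctions, each at the same dosage as ordinary single-copy sequence. Fragmentation and ligation sample them in much the same way, and there is no PCR step to favor either.

We should ask whether a join without T-DNA could be manufactured, since ligation can fuse unrelated fragments and two molecules can occasionally be reported as one read. Such chimeras are a small minority, and their breakpoints are essentially random. To imitate a homozygous junction, we would need dozens of independent molecules joined at the same position, which is implausible. Canu could misjoin repeats, but long reads in chromosome arms make that uncommon, and mapping back would generally expose it as a dip in continuous coverage with many reads clipped at one spot. Unpolished sequence blurs the exact breakpoint bases without inventing a distant join.

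On the other side, the T-DNA junction may contain a long tandem or inverted array. Fewer reads will cross the entire array than cross a single point, and repeated copies can disturb mapping or read quality within it. That can matter inside a complex insert, but it should have little effect if we compare reads crossing each plant-to-T-DNA border with reads crossing the direct plant-to-plant join, requiring similar anchoring lengths.

So we expect about the same depth at both junctions, roughly the line's 30-fold average, running continuously from the flanks through each join. Sampling alone could give us something like 20 reads at one and 40 at the other. We should also find essentially no reads supporting the original reference arrangement at those breakpoints. A T-DNA-free junction with that support is as credible as the one containing T-DNA, and the plan is sound for recording both.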